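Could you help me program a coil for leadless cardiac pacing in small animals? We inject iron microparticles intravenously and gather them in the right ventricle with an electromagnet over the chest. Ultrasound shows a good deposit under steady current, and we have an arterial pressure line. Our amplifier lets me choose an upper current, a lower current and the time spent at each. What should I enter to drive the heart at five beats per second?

Most people would first add pulses to a modest holding current, so that blood cannot carry the iron away. That keeps the deposit but nearly abolishes pacing. Apparently the particles must loosen and strike the wall again, and pinned particles only press harder. Set your lower current to zero, stay there for most of the cycle, and accept some washout.

Collect under steady current during injection and for 30–60 seconds afterward. For a rat, aim for about 0.2 T and 42 T/m at the ventricle. Then switch to square pulses of twice that current for 40 ms, followed by zero for 160 ms. Do not shorten the gap to save particles, because that also defeats capture.

Use a low-coercivity core, and confirm with a current probe that the output really reaches zero. Edges of about 20 ms are adequate.

Count synchronized beats on your pressure line, since the pulses distort the ECG. Expect capture to last seconds in a small heart. These settings are a starting point with limited evidence behind them, so judge any adjustment by captured beats.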